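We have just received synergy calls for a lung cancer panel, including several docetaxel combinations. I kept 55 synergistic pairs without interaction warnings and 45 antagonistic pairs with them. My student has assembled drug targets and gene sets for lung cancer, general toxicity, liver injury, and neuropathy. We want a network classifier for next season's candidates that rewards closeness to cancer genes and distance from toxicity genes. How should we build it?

Those two rewards are likely to work against each other. By raw separation, your desirable group will probably be closer to both kinds of gene, so the toxicity term would punish good candidates. Enrichment after diffusion makes better features.

1. Retain STRING links above 400 and normalize the adjacency matrix to get W. With p₀ uniform on each pair's combined targets, update p ← 0.5Wp + 0.5p₀ until stable.
2. Order the other genes by probability, retaining those above the point farthest from the curve's end-to-end line.
3. Calculate positive-tailed, preranked normalized enrichment for sets containing 5–500 genes.
4. Using training folds only, retain disease sets higher in synergistic pairs and toxicity sets higher in adverse pairs. Neuropathy may fail this test, as may any cardiac set you add. Tune cutoffs for balanced accuracy.
5. Give +1 for disease scores above cutoff or toxicity scores below it, and −1 otherwise. Average each category, then the two averages. A positive result predicts effectiveness.

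Validate specificity on fresh lung cancer pairs, and be prepared to miss roughly half the adverse ones, or more.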